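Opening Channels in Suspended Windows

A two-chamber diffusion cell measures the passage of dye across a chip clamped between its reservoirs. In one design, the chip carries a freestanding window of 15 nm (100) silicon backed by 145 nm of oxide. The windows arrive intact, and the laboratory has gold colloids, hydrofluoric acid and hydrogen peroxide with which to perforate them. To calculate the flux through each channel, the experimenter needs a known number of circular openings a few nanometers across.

Set the peroxide near 20 mM while keeping the HF concentrated. This choice largely decides whether the openings are round. For thick wafers, a molar ratio [HF]/([HF] + [H2O2]) above 0.7 is the customary guide, but a thin film can fail even near 0.99. With roughly 0.15 M peroxide, large gold particles move along the film and carve slits less than 10 nm wide that may run for micrometers. The probable cause is that oxide halts their descent while abundant oxidant sustains lateral attack.

1. Select particles with diameters above 1.1 times the silicon thickness. In dilute peroxide, these detach and leave pores of 4–5 nm. Between 0.8 and 1.1 times the thickness they may stay lodged, and below 0.8 they sink through, making holes slightly wider than themselves.
2. Deposit the gold sparsely. A diameter of 200 nm allows counting by dark-field microscopy.
3. Protect the oxide exposed on the back of the window.
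4. Prepare a fresh mixture of 160 volumes of water, 320 of 49% HF and 1 of 30% H2O2. This contains about 19 M HF and can be fatal on slight skin contact, so full HF precautions are essential.
5. Etch a test chip under a 10–20 µL drop for about a minute, then rinse.
6. Inspect SEM fields spanning several micrometers before zooming in. If there are slits, repeat with half the peroxide and the same HF.
7. Count the oxide undercuts by differential interference contrast microscopy. Round pores give circular undercuts, usually 200–300 nm across, even where stray surface tracks occur. On these windows, a width above 180 nm indicates an open channel.
8. Measure pore diameters by TEM.

Support for the peroxide setting is qualitative and does not distinguish concentration from molar ratio. Repeat the shape check whenever you weaken the HF or change the doping or catalyst.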